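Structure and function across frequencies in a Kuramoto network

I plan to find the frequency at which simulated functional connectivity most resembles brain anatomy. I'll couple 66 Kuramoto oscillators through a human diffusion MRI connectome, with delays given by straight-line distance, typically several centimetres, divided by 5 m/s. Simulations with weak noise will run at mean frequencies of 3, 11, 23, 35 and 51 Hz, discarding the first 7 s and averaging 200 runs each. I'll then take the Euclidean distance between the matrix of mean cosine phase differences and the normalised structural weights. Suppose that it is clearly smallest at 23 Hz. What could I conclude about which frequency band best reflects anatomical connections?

I first ask what the cosine matrix responds to. Frequency acts through the phase lag on each connection, which is 2π times frequency times distance divided by speed. At 23 Hz and 5 m/s, the wavelength is about 22 cm, so the lag reaches a quarter cycle at roughly 5 cm. Nearby regions can then align while distant ones cannot, which resembles a connectome dominated by short connections.

That makes the assumed speed decisive. At 10 m/s, the same lags occur at 46 Hz, and at 2.5 m/s they occur at 11.5 Hz. The equivalence is exact if coupling, frequency spread and noise are rescaled too, and approximate otherwise. A twofold change moves the optimum into another band, and is well within the range of axonal conduction speeds. Straight-line distances also understate fibre lengths.

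What would I see if no band specially reflected anatomy? At low frequency, widespread synchrony would give cosines near one, far from the mostly tiny structural weights. At higher frequencies, cosines would shrink or turn negative. Euclidean distance could therefore reach an intermediate minimum just because the overall magnitudes match, even without the particular wiring mattering.

I could conclude only that, among the five frequencies, this model matches best by this metric at 23 Hz when the speed is 5 m/s. That points to a preferred relation between delay and period, and does not establish that the beta band best reflects brain anatomy. I would sweep speed, expecting the optimum to move roughly in proportion, and compare against distance-preserving rewired networks with a scale-independent similarity measure. Naming a band requires independently constrained delays.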